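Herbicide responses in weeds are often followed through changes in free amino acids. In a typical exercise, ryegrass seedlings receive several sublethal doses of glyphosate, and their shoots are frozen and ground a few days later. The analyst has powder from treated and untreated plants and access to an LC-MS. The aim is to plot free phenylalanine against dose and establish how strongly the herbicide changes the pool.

Measured phenylalanine includes any formed from arogenate during preparation, and glyphosate can raise arogenate. Unbuffered extraction converts roughly half, which can distort the dose response. Separate the methanol–chloroform extract's phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper phase, and redissolve it in 80% methanol containing 1 mM NaOH. Because arogenate also gives phenylalanine ions in the spectrometer, resolve them by zwitterionic HILIC and integrate only at the phenylalanine standard's retention time. The bias in ryegrass is uncertain, so compare a water-processed aliquot, looking for more phenylalanine and less arogenate.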